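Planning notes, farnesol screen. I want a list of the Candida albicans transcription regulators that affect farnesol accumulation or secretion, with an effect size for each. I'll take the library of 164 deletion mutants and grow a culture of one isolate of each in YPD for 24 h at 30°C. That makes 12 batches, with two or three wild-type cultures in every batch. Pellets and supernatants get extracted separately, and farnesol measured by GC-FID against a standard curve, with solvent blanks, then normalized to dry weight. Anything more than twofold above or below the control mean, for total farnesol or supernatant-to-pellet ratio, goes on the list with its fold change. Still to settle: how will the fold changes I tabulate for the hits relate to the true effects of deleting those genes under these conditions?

I first follow the farnesol through the handling. It is hydrophobic, so it sticks to plastic, partitions into cells and can leave with washes or solvent evaporation. Solvent blanks and a standard curve won't reveal those losses. A constant fractional loss cancels against wild type, however, and faking a hit takes a twofold difference in recovery. I doubt that happens routinely, although medium trapped in pellets, variable extraction and drying all add scatter.

That scatter matters because each mutant gets one culture, and the same measurement both selects the hit and supplies its effect size. A true 1.6-fold mutant that reads 2.3 gets listed, while one that reads 1.3 disappears. If total variation were only 10%, I could mostly ignore this. For a growth-dependent metabolite across 12 batches, I would roughly guess 30–40%, with the ratio noisier still. That could put several unaffected mutants over the threshold for each readout and inflate many modest effects.

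I also have only one isolate per gene, so a secondary mutation would be credited to the deletion. That probably affects a minority, but reculturing the same isolate would not expose it.

I therefore expect the tabulated fold changes to overstate the true effects on average, in both directions. Very large effects should mostly survive, while many near twofold will shrink and some will vanish. I would use the 24–36 wild-type cultures to gauge scatter, then remeasure the hits in fresh replicate cultures, with independent isolates and same-batch controls, and report effect sizes from those new measurements alone.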